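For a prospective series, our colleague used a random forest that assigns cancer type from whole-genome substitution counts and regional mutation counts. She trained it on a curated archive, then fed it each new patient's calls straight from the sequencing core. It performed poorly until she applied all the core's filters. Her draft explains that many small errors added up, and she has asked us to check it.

Applying every filter together cannot show which errors mattered. Forests, like networks, can be misled by one false substitution that recurs in the same context across patients, and it may explain most of the loss. She should find the trinucleotide classes most inflated among failed calls relative to passing and training calls, then inspect them for single-base repeats. Next she should drop each suspect alone and rescore the unchanged forest. The gain divided by the gain from full filtering gives its share, which cannot be assumed beforehand. Routine predictions should keep every filter.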